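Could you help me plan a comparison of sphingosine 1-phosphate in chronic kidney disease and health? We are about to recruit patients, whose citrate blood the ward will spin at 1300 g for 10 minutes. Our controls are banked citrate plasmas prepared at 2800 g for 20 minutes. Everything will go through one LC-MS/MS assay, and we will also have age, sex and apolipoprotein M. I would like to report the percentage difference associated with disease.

Settle the processing difference before recruiting. Every patient will have one spin and every control another, so regression alone cannot separate disease from preparation.

Start with platelet counts on fresh plasma made by the ward and by the bank. Platelets carry enough S1P to cause the largest error here. A 10-minute spin at 1000–2000 g can clear most of them, yet some labs are left with many, and nobody knows why. If the ward's counts are high, have staff re-spin the separated plasma at 15,000 g for 10 minutes before freezing, and count again.

Only when both preparations prove platelet-poor should you expect the ward's to read a little lower. In citrate blood, 20 minutes at 2000 g or above can push S1P slightly upward, perhaps because tightly packed red cells release it. Your controls could therefore make patients look deficient, and subtracting a presumed platelet excess from patients would worsen the error.

That pattern has not appeared consistently across labs, so test it yourself:

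1. Divide fresh blood from each of your volunteers between the two final procedures, and spin immediately. Include patients, since anemia or other abnormal counts might change the effect.
2. Assay the pairs together, using deuterated S1P as the internal standard and calibrators in fatty-acid-free albumin.
3. Treat the nominal 10% citrate dilution identically throughout.
4. Compute F = exp(mean(ln(ward/bank))) and its confidence interval. With platelet removal confirmed, 0.9 can serve as a planning guess until you have F.
5. Multiply control values by the healthy volunteers' F, then regress ln(S1P) on disease, age and sex. Report 100 × (exp(b) − 1), where b is the disease coefficient, and carry F's uncertainty into the interval.

Finally, examine the Spearman correlation with apolipoprotein M. Expect roughly 0.6 in controls, whereas kidney patients may show about 0.2 without contamination. A good correlation does not exclude hard-spin bias.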